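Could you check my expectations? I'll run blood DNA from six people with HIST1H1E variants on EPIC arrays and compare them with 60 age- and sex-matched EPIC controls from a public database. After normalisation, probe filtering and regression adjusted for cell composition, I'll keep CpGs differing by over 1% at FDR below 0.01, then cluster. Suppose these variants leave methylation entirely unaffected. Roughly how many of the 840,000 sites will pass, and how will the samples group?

If the variants do nothing and the samples are otherwise exchangeable, I would expect no sites to pass. An FDR of 0.01 doesn't mean that 1% of 840,000 sites come through. Under a complete null with valid tests, it means about a 1% chance of getting any hits.

But I don't think these samples are exchangeable. All six patients will be run in your batch and all 60 controls were run elsewhere, with different extraction, bisulphite conversion, chips and scanning. Patient status and batch are therefore the same variable. Normalisation reduces broad intensity differences but leaves probe-specific shifts, and adjusting for age, sex and cell composition doesn't remove them. Batch correction can't separate the two either.

Would those shifts be large enough? They need only exceed one percentage point and be consistent, and differences of a few points between laboratories are common. At a stable CpG with a standard deviation of one point, six versus 60 gives a standard error of roughly 0.43 points. A two-point shift is then nearly five standard errors, enough to pass. Many probes are that stable.

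I also can't treat the clustering as confirmation, since it uses sites chosen precisely because they separate these same samples.

So I would expect roughly thousands of sites to pass, possibly tens of thousands, with the exact count depending on how different the batches are. The six patients will most likely form their own cluster, apart from the controls, looking like a convincing disease signature despite no biological effect. I would run matched controls alongside the patients, extracted and converted together and randomized across chips, and base the comparison on those. If your own healthy controls cluster with the patients on the original sites, that exposes the batch effect. Any surviving signature should then be tested in independent patients.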